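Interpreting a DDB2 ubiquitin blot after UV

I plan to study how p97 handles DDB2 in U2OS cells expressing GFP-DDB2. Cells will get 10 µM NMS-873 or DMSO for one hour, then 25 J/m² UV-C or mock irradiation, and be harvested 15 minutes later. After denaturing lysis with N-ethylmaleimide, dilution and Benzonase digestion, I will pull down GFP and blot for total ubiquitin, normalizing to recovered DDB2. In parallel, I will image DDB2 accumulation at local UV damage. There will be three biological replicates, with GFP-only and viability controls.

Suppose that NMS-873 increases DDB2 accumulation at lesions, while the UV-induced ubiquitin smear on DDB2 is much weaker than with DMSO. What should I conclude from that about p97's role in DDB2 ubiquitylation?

The two results would pull in different directions. p97 extracts DDB2 after CRL4 has ubiquitylated it, so simply blocking extraction should leave more DDB2 at lesions and more ubiquitin on it. A weaker smear needs another explanation, and it is tempting to say that p97 promotes the ubiquitylation itself.

Your design makes several routine artefacts unlikely. Denaturing lysis with N-ethylmaleimide limits deubiquitylation in the tube and strips away ubiquitylated partners. Together with Benzonase, it should also recover DDB2 trapped on chromatin, which might otherwise be lost in the pellet. Normalizing to recovered DDB2 handles unequal pulldown, while the GFP-only and viability controls cover background binding and gross toxicity.

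None of that controls for the supply of ubiquitin. An hour of p97 inhibition stalls the turnover of ubiquitylated proteins throughout the cell, locking ubiquitin into conjugates that would normally be recycled. The free pool may therefore already be low when you irradiate, and the nucleus is particularly vulnerable to this redistribution. A perfectly functional CRL4 would then make a weaker smear during your 15 minutes because it has less ubiquitin to work with, although results differ between labs on whether p97 inhibition suppresses stimulus-induced ubiquitylation in this way.

The imaging cannot separate these possibilities. DDB2 would be expected to linger if p97 could not extract it, but also if it never received the chains that mark it for removal. Both could happen in the same cell, and three replicates would reproduce an indirect effect as faithfully as a direct one.

I would conclude only that NMS-873 pretreatment reduces detectable UV-induced ubiquitylation of DDB2, with ubiquitin depletion as the leading explanation. I am moderately confident of that explanation, and very confident that this result alone would not establish a direct role for p97 in the modification. Before going further, blot your inputs for free ubiquitin and ubiquitylated H2A, which reports on the nuclear supply. If they have fallen in the drug-treated, mock-irradiated cells, the shortage precedes the damage, and the weak smear cannot be assigned to anything specific about DDB2.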